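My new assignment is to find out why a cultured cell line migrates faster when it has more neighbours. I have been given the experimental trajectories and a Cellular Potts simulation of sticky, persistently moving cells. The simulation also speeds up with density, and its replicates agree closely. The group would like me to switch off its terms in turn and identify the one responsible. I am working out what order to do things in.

Switching off terms assumes that the simulated effect deserves an explanation. Do I know that yet? Tight replicates only tell me that the program behaves consistently. Nothing in an area or perimeter penalty forbids a cell from breaking up, and the pieces could be filtering through the crowd instead of being blocked by it.

So cell integrity goes first. I will colour cells individually in the densest runs, count the separate patches belonging to each label with boundary wrapping allowed for, and see whether breakage grows with crowding. Then comes the deciding test, which is the same density sweep with moves that disconnect a cell forbidden. That alone might flip the slope. It could also hamper solitary cells, so I will check their motion and retune if needed.

I want persistence times as well. I will average the dot product of unit headings separated by lag τ, drop lag zero, and fit φ·exp(−τ/τp). Greater speed with no gain in τp would deepen my doubts.

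The term-by-term removals can begin if whole cells still accelerate.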